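An outline does not reveal what made it, so measurements based on outlines can include the wrong objects. In bird tissue, a blood vessel packed with small parasites can pass for one giant encapsulated parasite. Its wall imitates the capsule, and giant forms are overcounted until staining and anatomy expose the vessel.

In fluorescent gels, droplets of matrix can lie trapped inside pores. Software that measures distance to the nearest matrix takes them for walls and reports pores that are too small. The droplets are detected accurately but, like the vessel, given the wrong identity.

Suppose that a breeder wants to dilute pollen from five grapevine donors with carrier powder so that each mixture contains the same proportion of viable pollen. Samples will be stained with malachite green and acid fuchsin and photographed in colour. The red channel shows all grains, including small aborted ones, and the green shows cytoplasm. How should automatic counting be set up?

A particle counter will also judge by outline, and will include whatever resembles its target. Here the equivalent of the vessel or droplet is a small fuchsin-positive blob, probably extruded cytoplasm, found with viable grains in certain cultivars. Blobs appear only in green. A cutoff low enough for aborted grains, if used in both channels, can admit them, so an affected donor would be overrated and diluted too far.

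Choose the two minimum areas separately, from hand-classified objects across all donors. Red should retain the smallest aborted grains, while green should stop just below the smallest real viable grain. Verify on overlays that each green object is a whole grain present in red, then calculate viability as 100 × green count / red count before setting the dilutions.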